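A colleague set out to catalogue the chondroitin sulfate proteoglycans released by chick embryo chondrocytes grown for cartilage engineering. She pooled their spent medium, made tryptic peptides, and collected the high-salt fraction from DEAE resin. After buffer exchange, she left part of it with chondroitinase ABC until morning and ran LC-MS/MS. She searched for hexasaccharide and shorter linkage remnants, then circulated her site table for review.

She should treat the remaining fraction with nuclease before repeating the lyase digestion. DEAE binds nucleic acids from spent medium along with the glycosaminoglycans, and they inhibit chondroitinase. An overnight reaction can therefore end with mostly octasaccharide remnants, all of which fall outside her search.

The treatment is benzonase in 50 mM Tris-HCl (pH 8.0), 2 mM MgCl2 and 1 mM CaCl2, held at 37 °C for two hours. She should then heat-inactivate it and wash away the fragments by ultrafiltration before the chondroitinase goes in.

Both the old and new files need a wider search. The serine modification is 993.2809 + 379.1115n + 79.9568s Da, where s is the sulfate count and n runs from zero to four additional disaccharides.

Her table may prove sound, since samples low in nucleic acid should give mainly hexasaccharides, and the effect is not established for chondrocytes. Matched aliquots with and without benzonase will settle this if she compares the total intensity at each remnant length. Until then, she should give neither missing sites nor long remnants a biological meaning.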